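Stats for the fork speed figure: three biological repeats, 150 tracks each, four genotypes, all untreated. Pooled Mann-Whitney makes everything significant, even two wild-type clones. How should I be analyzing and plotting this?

Reduce each genotype in each repeat to its median fork speed and run the statistics on those twelve values. Tracks from one sample share a culture, labeling and spreading, so pooling treats 450 related measurements as independent and makes small preparation differences highly significant. Your n is three.

If all four genotypes were run together each time, take logs of the medians and use a repeated-measures one-way ANOVA, matched by experiment. Follow with Dunnett's test against wild type, or Šidák correction for a few planned comparisons. In Prism, enter repeats as rows and genotypes as columns, and assume sphericity. If the genotypes were run separately, use ordinary ANOVA, though day effects will then be mixed with genotype. Avoid Mann-Whitney on the medians, since three against three cannot give a two-sided p below 0.1.

To retain the individual tracks, you can instead fit a mixed model to log speed, with genotype fixed and random intercepts for both experiment and sample within experiment. That sample term is essential, or the original problem returns. With balanced data like yours, expect much the same answer.

Draw a SuperPlot, showing all tracks as small, pale points and the three medians as large symbols colored by repeat, with a bar at their mean. Connecting matched medians shows whether the direction is consistent. Report percentage changes with 95% confidence intervals, and state in the legend that tests used three experiments of 150 tracks per genotype. Keep the raw speeds, because normalizing wild type to 1 every time hides its variation.

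Show both wild-type clones, as their difference is a useful guide to clonal variation. A mutant effect of similar size needs a second independent clone or a rescue, whatever its p value. If an important comparison remains uncertain, plan a fixed number of additional repeats, perhaps two or three, which will help far more than tracing extra fibers.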